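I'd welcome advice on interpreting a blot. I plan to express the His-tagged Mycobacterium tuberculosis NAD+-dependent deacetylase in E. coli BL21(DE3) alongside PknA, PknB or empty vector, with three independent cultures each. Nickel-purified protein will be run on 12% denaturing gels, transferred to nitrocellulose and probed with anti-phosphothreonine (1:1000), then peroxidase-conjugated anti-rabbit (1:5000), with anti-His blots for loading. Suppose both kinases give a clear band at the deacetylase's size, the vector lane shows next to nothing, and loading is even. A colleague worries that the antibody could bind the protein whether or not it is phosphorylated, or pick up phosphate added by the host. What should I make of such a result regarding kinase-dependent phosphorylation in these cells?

Anti-phosphothreonine blotting was developed largely on eukaryotic proteins. It relies on a phosphate that survives handling, a surrounding sequence the antibody tolerates, and little binding to the unmodified protein. Phosphothreonine is equally stable in a bacterial protein and withstands nickel purification and denaturing electrophoresis. An unfavourable sequence could hide a site, but that would weaken the signal, and here the bands are clear.

Binding regardless of phosphorylation is a fair concern, because a purified protein presents a lot of material in one band. To explain the result, however, that binding would have to be strong with either kinase and almost absent with empty vector, despite equal amounts of the same polypeptide. The vector lane measures this background directly and shows it to be negligible. It also answers the concern about host phosphorylation, since the same E. coli enzymes are present there. A kinase might conceivably activate a host enzyme, but E. coli has little threonine kinase activity, making this much less likely than direct transfer.

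The method also assumes that the band belongs to the intended protein. PknA and PknB autophosphorylate on threonine, so a co-purifying kinase could give a signal. The full-length kinases are much larger than this roughly 26–30 kDa deacetylase and would resolve well on a 12% gel. Both would have to yield fragments that co-purify and match the anti-His band, which is unlikely. Isolated kinase domains would run closer, so their sizes would be worth checking if those are the constructs.

The result would therefore support threonine phosphorylation of the deacetylase that depends on PknA or PknB in these E. coli cells, most probably by direct action. The empty-vector control answers both of the colleague's objections. The sites, the fraction modified and whether this happens in M. tuberculosis remain separate questions.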